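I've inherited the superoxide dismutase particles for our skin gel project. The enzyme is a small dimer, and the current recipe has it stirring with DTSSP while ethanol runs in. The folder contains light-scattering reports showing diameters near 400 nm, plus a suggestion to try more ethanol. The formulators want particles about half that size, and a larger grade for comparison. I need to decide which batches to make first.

The diameter of a desolvated particle can reflect how much DTSSP was present as it assembled, with more crosslinker giving larger particles. Our fixative could therefore be causing the excess size. Ethanol ratio is probably a weaker control, so I'll change the timing first.

For the small grade, I'll add four volumes of ethanol to 3 mg/mL enzyme in PBS alone, collect the pellet and sonicate it into amine-free buffer. Only then will it get 5 mM DTSSP for an hour at 4 °C, followed by a Tris quench and a wash.

That is also my baseline for the large grade, where I'll keep ethanol at 4:1 and titrate DTSSP during assembly. I'll record molar excess per subunit as DTSSP (mM) × subunit mass (kDa) / protein (mg/mL).

The trend rests on one tetramer, so my dimer needs its own replicate calibration, all read in one buffer. I also need micrographs to exclude clumping and a protein assay to catch cores redissolving. If they dissolve, I'll find the minimum early dose that preserves them.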